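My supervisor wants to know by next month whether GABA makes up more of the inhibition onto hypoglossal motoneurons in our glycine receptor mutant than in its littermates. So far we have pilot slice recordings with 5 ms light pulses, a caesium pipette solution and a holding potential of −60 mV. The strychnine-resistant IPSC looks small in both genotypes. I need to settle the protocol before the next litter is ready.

Before accepting that GABA is minor, I should ask where its current reverses. Calculating ECl won't tell me, because IPSCs in a dialysed neuron can reverse up to around 30 mV more negative, and the two receptor types can differ by 10–15 mV. Holding near the GABA reversal could shrink its apparent contribution severalfold and conceal a genotype effect.

Each motoneuron will therefore get its own current-voltage measurements. I'll deliver flashes during shuffled steps spanning −105 to +15 mV, rerun them in strychnine, and confirm full block with gabazine. Once I've corrected for series resistance and junction potential, I can fit splines and recover glycine by subtraction. The quantity to compare between genotypes is the GABA slope divided by the sum of both slopes, all at −60 mV.

I'll keep the pulse and measurement window fixed, since longer flashes favour GABA. Reports of unequal reversals are mixed, so my own zero crossings must decide whether this matters here. Current ratios at +15 mV should roughly match my conductance ratios.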